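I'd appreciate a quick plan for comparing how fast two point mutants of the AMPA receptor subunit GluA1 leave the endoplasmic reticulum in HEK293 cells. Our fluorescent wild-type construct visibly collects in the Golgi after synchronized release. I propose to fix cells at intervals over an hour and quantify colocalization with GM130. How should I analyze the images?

Colocalization misleads when cargo leaves without gathering in the Golgi, as GluN1/GluN2A NMDA receptors do in HEK293 cells, though labs differ on that and it needs checking locally. Your GluA1 does gather there, so Golgi signal tracks its exit.

Fix at 0, 15, 30 and 60 minutes, keeping wild type in every transfection to confirm the rise. For each cell, divide mean GluA1 intensity inside the GM130 mask by that outside. Go ahead with colocalization, and compare how early and steeply each mutant's ratio increases.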